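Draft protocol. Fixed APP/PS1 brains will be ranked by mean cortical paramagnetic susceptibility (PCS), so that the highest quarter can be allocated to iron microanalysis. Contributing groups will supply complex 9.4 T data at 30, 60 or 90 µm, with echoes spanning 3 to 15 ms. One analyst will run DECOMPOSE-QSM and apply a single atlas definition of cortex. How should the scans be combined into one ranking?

Comments. Inconsistent outlining is already dealt with by the shared atlas.

The list would still mix measurements made at several levels of detail. Where sources are smaller than the sampling cell, their estimated shares can vary with cell size, and a ranking then partly sorts the acquisitions.

With most plaques under 70 µm, these scans resolve them very unequally. Coarsely imaged brains would tend to take the top places from better candidates.

This is because enlarging voxels from 30 to 90 µm in such cortex inflates PCS even as diamagnetic magnitude declines, imitating extra iron. Diluted plaques and undersampled fields are the likely cause. Add these steps:

1. Denoise the complex data and crop all finer k-space to 90 µm, retaining each field of view.
2. Run unwrapping, background removal, per-echo inversion and decomposition on those data, with identical physical kernel sizes. Do not merely resample finished maps.
3. Exclude vessels and artifacts, and rank on the 90 µm values only.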